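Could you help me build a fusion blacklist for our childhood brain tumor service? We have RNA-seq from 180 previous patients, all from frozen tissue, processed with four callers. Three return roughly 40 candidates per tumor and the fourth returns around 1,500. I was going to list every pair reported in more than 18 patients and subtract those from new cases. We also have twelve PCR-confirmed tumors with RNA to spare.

A list made that way could blacklist a diagnostic fusion. Your fourth caller supplies over nine tenths of the calls, so its mistakes would largely decide what looks common. I would do this instead.

1. Unify gene names, treat A–B and B–A as one pair, and preserve each caller's evidence for old and new tumors.
2. Begin by requiring two callers within a sample, and compare with three using your confirmed cases.
3. Blacklist pairs meeting that requirement in more than 18 patients, after making sure no real driver approaches that count. KIAA1549–BRAF could if you see many pilocytic astrocytomas.
4. Count patients per caller too. Where only the fourth finds a pair frequently, judge it on the other three.
5. Discard likely read-throughs (same strand, under 200 kb) and pairs lacking four reads in any caller.
6. Protect recognized drivers with two votes from all these filters, and review their solitary calls.

The revised counting is not well tested. Run your twelve positives, neat and diluted, each omitted from its own blacklist. Repeat without step 6 to see where an unfamiliar driver would disappear.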